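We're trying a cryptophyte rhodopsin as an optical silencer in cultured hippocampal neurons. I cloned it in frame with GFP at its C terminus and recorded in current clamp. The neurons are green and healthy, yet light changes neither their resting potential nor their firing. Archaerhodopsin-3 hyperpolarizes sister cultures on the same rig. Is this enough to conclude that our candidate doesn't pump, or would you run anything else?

A recording from a tagged rhodopsin reports on the whole fusion, which can be silent even when the native protein pumps. GFP or a short epitope placed directly at the C terminus can have this effect, and fluorescence won't warn you. Your result is therefore inconclusive.

First, express the rhodopsin with its own unaltered tail, identifying cells with GFP from a separate plasmid. In parallel, address membrane delivery, which could limit even that version. Remove any predicted N-terminal targeting peptide, add the first 105 residues of the rat gastric H+/K+-ATPase β-subunit as a leader, and place the Kir2.1 Golgi trafficking signal between the rhodopsin and GFP. Finish with the Kir2.1 ER export signal.

Compare both with your present fusion and archaerhodopsin in one neuronal preparation, adding voltage clamp to measure photocurrent directly. A response gained simply by detaching GFP implicates the tag. If neither responds, assay untagged protein another way before abandoning it. The evidence comes mainly from one pump in oocytes, so this comparison is also your check that the design suits neurons.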